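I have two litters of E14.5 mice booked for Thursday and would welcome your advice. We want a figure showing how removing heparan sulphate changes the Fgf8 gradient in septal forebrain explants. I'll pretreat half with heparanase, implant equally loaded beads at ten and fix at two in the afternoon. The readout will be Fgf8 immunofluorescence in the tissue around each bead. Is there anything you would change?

Fix separate explants at eleven, noon and two, both groups in parallel, and measure the beads as well. In heparanase-treated forebrain, bead signal halves, roughly, by four hours while controls hold, and the gradient goes from above control at one hour to almost nothing.

Stain together, use one unsaturated exposure, and read a thin band at each bead's outer edge, minus background. Where groups differ beyond between-explant scatter, report depletion, with source and tissue effects inseparable. Build the figure's tissue claim on the times when beads match.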